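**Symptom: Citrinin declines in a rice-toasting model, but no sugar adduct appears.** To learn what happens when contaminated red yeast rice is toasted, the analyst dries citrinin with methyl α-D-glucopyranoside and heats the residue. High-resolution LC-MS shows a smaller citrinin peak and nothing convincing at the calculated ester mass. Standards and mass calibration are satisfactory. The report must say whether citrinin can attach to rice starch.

**Likely cause:** Methyl glucoside can degrade citrinin without producing detectable conjugates. The loss does not measure binding, and the missing adduct does not exclude it.

**Remedy:** Dry 200 µg citrinin onto 100 mg starch and heat at 140 °C for an hour. Add 2 mL water and 100 µL heat-stable α-amylase, then hold at 95 °C for 30 minutes before cleanup and LC-MS. Extract the positive ions at m/z 369.154 and 531.207. These conjugates have lost both water and CO₂, whereas the intact ester hardly registers. Compare against each ingredient heated and digested separately.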